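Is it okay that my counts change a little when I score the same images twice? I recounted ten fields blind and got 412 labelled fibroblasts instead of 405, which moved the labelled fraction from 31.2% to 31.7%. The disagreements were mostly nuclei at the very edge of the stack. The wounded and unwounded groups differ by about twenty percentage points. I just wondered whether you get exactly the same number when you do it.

Yes, that's absolutely fine. I don't score slides myself, but even experienced people rarely get exactly the same number twice. Your counts differ by under 2%, and the labelled fraction moved by half a percentage point, about forty times smaller than the difference between your groups.

Nuclei at the edge of a stack are the usual source of disagreement, because only part of each is visible. There's no need to rescore this set, but three habits will help with the next:

1. Fix an edge rule before you start. For example, count a nucleus only if its sharpest plane lies inside the stack, excluding the first and last slices, and include those touching the top and left borders but not the bottom and right.

2. Apply that rule in the nuclear channel before looking at the label, so that bright cells aren't more likely to be included.

3. Save your markers in Fiji's Cell Counter, so that you can revisit any doubtful calls.

Keep your original counts for the analysis, with each animal as one replicate. The recount is worth a line in your methods, saying that blind rescoring of ten fields changed the labelled fraction by 0.5 percentage points.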